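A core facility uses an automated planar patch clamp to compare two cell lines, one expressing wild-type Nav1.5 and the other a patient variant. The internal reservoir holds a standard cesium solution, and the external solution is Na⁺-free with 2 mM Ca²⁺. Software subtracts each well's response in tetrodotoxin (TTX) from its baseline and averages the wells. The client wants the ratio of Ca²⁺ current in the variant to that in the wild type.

A ratio taken straight from the export would treat net current as Ca²⁺ current. To see why this fails, follow the signal from one well.

1. Let C be the magnitude of Ca²⁺ influx through Nav1.5, M the magnitude of Cs⁺ efflux through the same channels, and B the background. With inward current negative, the baseline is −C + M + B. Cs⁺ permeates poorly, but it is so abundant that M can exceed C.
2. TTX blocks the pore in both directions, leaving B.
3. Subtraction therefore gives D = −C + M. The Cs⁺ term survives.
4. Writing f = M/C gives D = −C(1 − f). The exported ratio is thus the true ratio multiplied by (1 − f for the variant)/(1 − f for the wild type).
5. Nothing guarantees that f is equal in the two lines. If it approaches one, the current seems to vanish, and adding wells cannot recover it. The remedy is to make M zero.

Fill the internal reservoir with impermeant N-methyl-D-glucamine (NMDG⁺), using 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA at pH 7.3 with HCl. Flush out the old solution and exclude Cs⁺, K⁺ and Na⁺ from both sides, including any left from sealing solutions.

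Program a holding potential of −100 mV and 5 mV steps from −90 to −25 mV, before and during at least 10 µM TTX. Now D = −C. Divide by capacitance, compare the complete curves, and calculate ratios where the currents clearly exceed the noise.

Review wells before pooling them. A positive D suggests incomplete internal exchange or a changing B, so extend the exchange and check stability.

Outward currents occur in Nav1.5 cell lines, but the evidence for unmasking comes from a few mouse myocytes. Separate runs with each internal solution will show how much it matters in these lines.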